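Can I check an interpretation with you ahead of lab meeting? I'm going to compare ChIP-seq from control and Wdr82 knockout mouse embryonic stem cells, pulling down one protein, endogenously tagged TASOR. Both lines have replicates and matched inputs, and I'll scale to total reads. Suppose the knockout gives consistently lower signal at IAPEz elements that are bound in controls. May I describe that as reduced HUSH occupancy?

Yes. A single-subunit experiment misleads here when it targets the shared subunit MPP8, whose scaled signal rises at HUSH-bound IAPEz elements in WDR82-deficient mouse stem cells even though the complex is leaving. You are pulling down TASOR, which defines HUSH, and you have it in both conditions, so you already have the appropriate readout.

Run your usual comparison of knockout and control across replicates at the control-bound IAPEz elements, checking against the inputs. If the signal is consistently lower, present it as reduced HUSH occupancy at those elements.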